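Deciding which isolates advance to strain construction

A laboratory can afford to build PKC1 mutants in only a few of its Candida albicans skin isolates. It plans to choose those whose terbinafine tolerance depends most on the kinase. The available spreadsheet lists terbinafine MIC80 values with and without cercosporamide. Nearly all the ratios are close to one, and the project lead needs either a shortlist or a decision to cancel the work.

Repeat the screen with staurosporine before ranking or cancelling anything. Despite its better selectivity, cercosporamide can conceal Pkc1 dependence when paired with terbinafine, and it reportedly lets hypersensitive mutants resist the drug. The existing ratios may say nothing about the kinase. Good performance with another sterol inhibitor would not validate them.

1. Titrate staurosporine against each isolate in doublings from about 5 to 1,000 ng/mL. Adopt the highest dose maintaining about 90% of growth.
2. Prepare terbinafine series with and without it, extending down to doses that alone inhibit by less than half. Record OD600 after 48 hours at 30°C.
3. Correct for blanks and divide by the matching terbinafine-free control. Shortlist isolates whose MIC80 falls most.
4. Before excluding an isolate, confirm inhibitor activity with micafungin. Check compatibility separately by looking for protection at inhibitory terbinafine doses, ideally in a hypersensitive strain too.

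How widely the cercosporamide problem occurs among isolates is unknown, so compare the two screens. Staurosporine has many targets, and the planned mutants are still needed to settle attribution.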